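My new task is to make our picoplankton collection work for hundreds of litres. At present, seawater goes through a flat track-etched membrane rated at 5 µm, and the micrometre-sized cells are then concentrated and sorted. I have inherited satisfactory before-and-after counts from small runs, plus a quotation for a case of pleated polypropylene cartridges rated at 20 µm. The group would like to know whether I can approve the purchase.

What stands out is the change from a perforated film to a fibrous material. Folded or not, fibres can capture cells twenty times smaller than the number on the label. With the quoted cartridges, I might keep only around six cells in ten. I will hold the order and request samples at 35 µm, where pleated polypropylene can perform like our membrane.

To decide, I will send culture diluted in seawater medium through the entire system at its real pumping rate, replicating both cartridge and membrane runs. From cytometry, I get recovery as (final concentration × final volume) / (starting concentration × starting volume). Dividing by the membrane's value stops me blaming the cartridge for cells lost in the concentrator. I want about one, and anything clearly below that sends me to a coarser grade.

Little evidence says that 35 µm suits every product, and debris could change things, so approval also waits for a full-volume run with natural water. I will rely on sorting for purity.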